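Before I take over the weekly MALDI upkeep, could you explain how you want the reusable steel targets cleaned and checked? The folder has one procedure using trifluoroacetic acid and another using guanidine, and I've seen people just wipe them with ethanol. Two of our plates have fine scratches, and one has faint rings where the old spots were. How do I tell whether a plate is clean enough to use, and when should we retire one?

Use the TFA procedure weekly. Guanidine is the alternative if you lack a fume hood, while ethanol alone can leave protein behind.

- Cover the target with 70% ethanol for 5 minutes, rinse with hot water, then wipe with ethanol and rinse again.
- In the hood, wearing suitable gloves and goggles, wipe with 100 µL of 80% TFA. Rinse with deionised water and air dry.
- Run matrix alone on several used positions, including the rings. Expect no protein peaks or IDs, and a passing test standard.

Fine scratches and faint rings are fine if those checks pass. Retire a plate if it is bent or corroded, droplets run together, or carryover or calibration failures survive two cleanings. Avoid abrasives, and log results by serial number.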